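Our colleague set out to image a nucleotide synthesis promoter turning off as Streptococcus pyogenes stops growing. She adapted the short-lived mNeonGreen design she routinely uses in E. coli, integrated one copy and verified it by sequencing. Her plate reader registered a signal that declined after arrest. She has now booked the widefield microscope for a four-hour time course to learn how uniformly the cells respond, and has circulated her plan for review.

The construct should change before imaging begins. Her routine design uses an ssrA tag ending in ASV. That can serve in a plate reader, which pools light from many cells, but individual S. pyogenes cells carrying one copy are likely to be almost invisible. Dark cells would then say little about shutdown.

She should use PCR to make a version with the full S. pyogenes tag ending in LDD. She may know this variant as a non-degradable control. In this organism, however, it is only slightly dimmer than untagged protein and falls by about half within three hours of a translation block, which suits her window. Removing the tag entirely would leave too little decay.

Because this behavior is established only narrowly, she should first image growing cells beside untagged and promoterless controls at the same locus. She should then treat a susceptible culture with 100 µg/mL spectinomycin, alongside water, and calculate half-life as ln(2)/k, where k = −ln(F(t)/F(0))/t after background subtraction. Repeating the block at arrest will help distinguish continued synthesis from leftover protein.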